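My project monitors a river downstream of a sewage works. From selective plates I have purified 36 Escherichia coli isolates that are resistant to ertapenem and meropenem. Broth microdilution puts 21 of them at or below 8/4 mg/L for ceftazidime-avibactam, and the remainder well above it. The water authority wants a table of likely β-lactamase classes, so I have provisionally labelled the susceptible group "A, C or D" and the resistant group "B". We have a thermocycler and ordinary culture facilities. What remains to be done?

Run PCR for NDM, VIM and IMP on all 36 isolates, including the 21 susceptible ones. Class B enzymes are not blocked by avibactam, yet a strain making one can still fall below the breakpoint. They require zinc, and broth with around 0.02 mM seems to leave some producers looking susceptible. Another microdilution run would have the same limitation.

Then work through the following.

1. Revise the provisional labels. For the susceptible group, KPC, OXA-48-like enzymes and ESBL or AmpC with porin loss are more probable, while class B is "less likely, not excluded". Add KPC and OXA-48 targets to the PCR, and let it confirm the resistant group as well.
2. Wherever gene and MIC conflict, perform the EDTA-modified carbapenem inactivation method. Hold one 10 µg meropenem disk in a plain broth suspension, and another in a suspension with 5 mM EDTA, for four hours at 35 °C. Lay both on a susceptible E. coli lawn and read the next day. Call class B activity when the plain suspension inactivates the drug and EDTA enlarges the zone by at least 5 mm.
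3. Sequence carriers that fail this test. They may have a damaged gene, in which case zinc is irrelevant, or a serine carbapenemase that keeps working in EDTA.
4. For susceptible isolates with proven activity, compare replicate MICs in ordinary broth and with, say, 0.07, 0.12 and 0.17 mM added zinc sulfate. Include reference strains and growth controls. Strains differ in what they need, and an unchanged MIC does not cancel the finding. This approach has little evidence behind it, so present it as exploratory, apart from your standard MICs.
5. Flag each carrier's susceptible result as unreliable, and state what fraction of carriers tested susceptible. In Enterobacterales this can be anything from zero to almost one in four, so you cannot borrow a figure from another collection or species.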